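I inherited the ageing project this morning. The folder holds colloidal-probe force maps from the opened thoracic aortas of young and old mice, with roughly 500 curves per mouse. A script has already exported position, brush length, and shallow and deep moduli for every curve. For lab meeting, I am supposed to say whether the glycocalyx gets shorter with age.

I can't just average that length column. Excised aorta has bare patches, where stiffening with depth masquerades as a short brush on a stiff cell. More patches in old mice would look like shortening.

I'll first split the curves with a two-component Gaussian mixture on log length and log deep modulus, checking for distinct clusters that map into patches. Only the long, soft cluster counts as covered, so I'll discard the other lengths. Each mouse then gets a covered fraction and, separately, a geometric mean length from covered sites.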